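A hasty reader of membrane simulations might take calcium at the depth of the lipid headgroups to be bound to them. Yet ions still wrapped in water sit at that depth too. Models with very different binding can thus give similar depth profiles, and direct contacts must be counted.

Likewise, protein left in the supernatant of gently opened cells looks free in the cytosol, although some may be sealed in tiny vesicles that need a harder spin. Both measurements lump true members together with their close neighbours.

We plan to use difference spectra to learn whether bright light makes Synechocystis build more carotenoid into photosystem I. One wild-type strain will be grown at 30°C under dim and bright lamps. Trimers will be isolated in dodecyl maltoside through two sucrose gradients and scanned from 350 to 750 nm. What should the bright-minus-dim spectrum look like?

Sharing a fraction is being taken as proof of incorporation, so anything carried along will swell the count. The band corresponds to the supernatant, and loose carotenoid to the unbound ions or vesicle cargo. Whereas the ions hide a difference, this pigment can create one. Between strains, unequal amounts can outlast two gradients and resemble a mutation effect at 350–520 nm.

Light treatments may behave similarly. Brightly lit cells generally contain more carotenoid per chlorophyll, so a positive feature is plausible even with unchanged complexes. Test it before claiming incorporation.

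1. Scan aliquots of both bands against matched blanks.
2. Dilute the remainder twofold in sucrose-free buffer with 0.05% dodecyl maltoside.
3. Run both on fresh 10–30% sucrose gradients at 240,000 × g for 12 hours, and rescan the trimers.
4. Scale by area over 550–750 nm and overlay the differences from both stages.
5. Assign only persistent features to integral pigments. Report both stages, since weak binding could itself be a response to light.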